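A quick reading of the chemistry would rule out alkaline extraction for sequencing tuberculosis cultures, since alkali separates DNA strands and the library-making enzyme needs them paired. Yet cleaned extracts from the alkaline GenoLyse kit can sequence well. Enough paired DNA persists or re-forms, by an unknown route.

Likewise, the bond joining the small protein ubiquitin to a cysteine is reputedly too fragile for mass spectrometry. Given plentiful material and no reducing agent, enough can withstand boiling and digestion to be identified. In both cases, a sound reason to expect some loss is mistaken for proof of total loss.

**Worked case**

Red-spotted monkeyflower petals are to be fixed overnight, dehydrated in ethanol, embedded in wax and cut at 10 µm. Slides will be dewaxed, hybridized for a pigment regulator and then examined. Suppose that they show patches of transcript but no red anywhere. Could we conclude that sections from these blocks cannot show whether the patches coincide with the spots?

This conclusion would judge a whole series of treatments from a single look at the end. A signal missing there may have endured most of them, even those that seem chemically fatal. The pigment's solubility, like strand separation or a fragile bond, makes early loss plausible without establishing it. Blaming the ethanol could mean abandoning blocks that still contain the spots.

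Snapdragon shows that the risk is real. Its magenta anthocyanin and yellow aurone patterns can outlast fixation, dehydration and embedding, and are lost during dewaxing and in situ processing. In contrast to the DNA and ubiquitin, they need recording before the procedure finishes.

The observation is qualitative and unexplained, so test monkeyflower by viewing an unstained section in its wax. Look for red in the expected cell layer, clear gaps between spots, and agreement between neighbouring sections. If these hold, photograph all sections before dewaxing and again after signal development. Register the images on veins, and mark spots and expression independently.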